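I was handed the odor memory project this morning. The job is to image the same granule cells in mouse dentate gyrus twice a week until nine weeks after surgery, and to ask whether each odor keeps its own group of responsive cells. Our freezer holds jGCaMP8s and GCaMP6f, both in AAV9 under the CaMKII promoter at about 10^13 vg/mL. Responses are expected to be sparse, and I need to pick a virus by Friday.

I am tempted by jGCaMP8s, but strong expression of slow indicators in granule cells can give mice generalized seizures. These typically appear six to eight weeks after injection, well within my experiment. Avoiding them matters more than detecting the faintest odor responses, so I will use GCaMP6f, which seldom does this.

I will pilot dilutions in implanted mice for the full nine weeks and keep the lowest usable dose. Since the evidence is limited and imaging can miss seizures, the pilot mice and GFP controls will get 24–48 hours of EEG, EMG and video weekly.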